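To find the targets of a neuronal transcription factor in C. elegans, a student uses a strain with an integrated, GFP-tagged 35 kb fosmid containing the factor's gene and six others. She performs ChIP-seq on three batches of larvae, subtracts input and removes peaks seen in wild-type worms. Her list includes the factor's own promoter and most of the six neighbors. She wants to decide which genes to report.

**Why might these peaks pass both controls without being binding sites?**

Extra fosmid copies add reads at the native locus, probably magnifying the background left after subtraction. Wild-type worms lack those copies.

**Which peaks should she put aside?**

She should put aside all those within the 35 kb, including the factor's promoter, even if every batch agrees.

**What would justify bringing one back?**

It needs independent evidence, such as a distinct summit near a strong match to a motif learned elsewhere and uncommon in the interval. Otherwise it stays unresolved.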